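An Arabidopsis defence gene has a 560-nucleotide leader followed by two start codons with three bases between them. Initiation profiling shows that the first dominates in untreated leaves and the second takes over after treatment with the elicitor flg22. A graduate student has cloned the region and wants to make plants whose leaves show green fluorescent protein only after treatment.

Scanning ribosomes sometimes pass a start codon even in resting cells, especially when its context is weak.

Why will a frameshift alone not keep these leaves dark?

It diverts only ribosomes that use the first start. Those that pass it can still make fluorescent protein from the second.

How should the student build the junction?

He should strengthen the context and widen the gap together, since either alone can leave a glow. Keeping the whole leader, he gives the first start an adenine-rich Kozak context with a purine at −3. He then adds five histidine codons and one base between the starts, giving 3 + 15 + 1 = 19 bases and an out-of-frame decoy. There must be no extra start or decoy-frame stop before the reporter.

Should he expect these edits to abolish induction?

No, elicited bypass can survive a strong decoy and the loss of native downstream coding sequence. That is known for only one leader, so he should compare combined and single changes under mock and flg22 treatment, confirming background by immunoblot.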